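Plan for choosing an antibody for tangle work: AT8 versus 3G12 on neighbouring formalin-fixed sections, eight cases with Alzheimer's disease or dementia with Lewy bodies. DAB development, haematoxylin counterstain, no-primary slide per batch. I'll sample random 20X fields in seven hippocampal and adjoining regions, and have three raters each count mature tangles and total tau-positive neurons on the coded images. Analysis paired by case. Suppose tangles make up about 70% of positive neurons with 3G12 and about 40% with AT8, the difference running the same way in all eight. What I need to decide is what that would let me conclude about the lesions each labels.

I could conclude that 3G12 labelling is weighted towards mature tangles, while AT8 labels a broader population with a larger share of pretangle neurons. That would favour 3G12 for picking out mature tangles and AT8 for surveying overall neuronal tau pathology.

The gap is about 30 percentage points, and eight of eight cases in the same direction gives a two-sided sign test p of about 0.008. Calling a tangle mature is a judgement, but the same three raters score both stains on coded images. A strict or lenient rater would shift both percentages together, and borderline calls are very unlikely to produce a gap this large in every case. Pairing neighbouring sections also controls for disease stage and fixation.

These are proportions, so they don't mean that 3G12 finds more tangles. For example, 28 tangles among 40 positive neurons gives 70%, and the same 28 among 70 gives 40%. I'll report tangles per field alongside the percentages and describe 3G12 as the more tangle-selective antibody.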